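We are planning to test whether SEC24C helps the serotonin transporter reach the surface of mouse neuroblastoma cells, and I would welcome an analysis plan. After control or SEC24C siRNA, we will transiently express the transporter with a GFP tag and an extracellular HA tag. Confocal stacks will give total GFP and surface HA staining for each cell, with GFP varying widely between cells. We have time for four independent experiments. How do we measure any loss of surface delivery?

Check the effect across expression levels before averaging or setting an upper brightness limit. In HeLa cells overexpressing VSVG, SEC23A knockdown impairs transport more in bright cells, so an average dominated by modest expressers understates their defect. It is not known whether that carries over to your cargo, cells and COPII subunit, but your stacks can tell you.

Start with unsaturated detection and HA staining. Include every healthy GFP-positive cell, however bright and even if HA-negative. Remove background from both signals and take HA/GFP per cell.

Before comparing siRNAs, divide your GFP distribution into bins that both conditions will share. Compare knockdown with control inside each bin across the four experiments, verifying that their GFP levels are alike. Collect extra stacks if high expressers are rare, and try other boundaries to confirm the conclusion.

A defect confined to bright cells would not establish one for the endogenous transporter. Report a single value if the effect is flat over a well-sampled range and overall expression is similar. If it varies, report each range separately.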